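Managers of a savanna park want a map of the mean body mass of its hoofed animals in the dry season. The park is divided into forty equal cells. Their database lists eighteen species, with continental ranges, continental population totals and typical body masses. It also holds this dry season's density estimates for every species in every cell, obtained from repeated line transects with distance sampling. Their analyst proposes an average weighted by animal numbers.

An average over individuals depends on each species' share of the animals in that particular place. Range maps contain no such shares. When they are improvised from total population divided by range area, the added error often outweighs any bias removed, and equal species weights are the better starting point. This park has measured densities in every cell for the season in question, so the analyst can proceed as proposed.

The formula follows from the fieldwork. Observers travel known distances and record animals and their distances from the line. The decline in sightings with distance provides an estimate of the fraction missed. Correcting for that fraction and for the area searched yields a local density, D, for each species.

A cell of area A therefore holds about AD animals of that species. If each is assigned its species' log mass t, they contribute ADt to the cell's trait total. Summing over species and dividing by the number of animals gives

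mean log mass = ΣADt/ΣAD = ΣDt/ΣD.

Area cancels, and continental figures never enter.

1. Express all densities as individuals per square kilometer, converting herd densities with herd sizes where necessary.
2. Take the natural logarithm of each body mass.
3. Divide each species' density by the cell's summed density to obtain its weight.
4. Multiply weights by log masses and add them. Leave cells with no animals blank.
5. Exponentiate the result and map it as geometric mean mass.
6. Resample transects, re-estimate densities and repeat the calculation to obtain uncertainty intervals. Flag cells where a single large herd controls the answer.

If a cell has hundreds of gazelles and a handful of giraffes, its mean should lie near the mass of a gazelle. The measured weights ensure that it does, whereas counting the two species equally would discard what the transects established.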